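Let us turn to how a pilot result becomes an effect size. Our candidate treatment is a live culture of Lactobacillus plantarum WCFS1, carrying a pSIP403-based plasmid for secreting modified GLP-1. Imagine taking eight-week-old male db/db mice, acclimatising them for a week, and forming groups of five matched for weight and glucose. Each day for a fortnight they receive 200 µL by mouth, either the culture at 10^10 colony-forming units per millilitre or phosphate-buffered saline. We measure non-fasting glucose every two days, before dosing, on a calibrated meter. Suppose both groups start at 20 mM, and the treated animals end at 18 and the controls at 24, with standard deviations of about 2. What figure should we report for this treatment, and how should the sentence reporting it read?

We begin with the comparison. Treated mice fell by 2 mM while controls rose by 4 mM, as we might expect in young db/db mice whose diabetes is progressing. The effect is therefore 6 mM. With five per group and standard deviations of 2, its standard error is about 1.3 mM, giving a 95% interval of roughly 3 to 9.

Could the bacteria lower glucose by themselves? They could contribute, perhaps appreciably. But we defined our treatment as the live engineered culture, so even a large carrier contribution belongs within its effect, and saline is a suitable comparator. We would need an empty-vector group to assign a share to GLP-1, which is a separate question.

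So we report 6 mM, and write: "In male db/db mice, daily oral L. plantarum WCFS1 carrying a modified GLP-1 secretion plasmid (2 × 10^9 colony-forming units for 14 days) lowered non-fasting glucose by 6 mM, or 25%, relative to phosphate-buffered saline (95% confidence interval approximately 3 to 9 mM; final mean ± SD, 18 ± 2 versus 24 ± 2 mM; both 20 mM at baseline; five mice per group)."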